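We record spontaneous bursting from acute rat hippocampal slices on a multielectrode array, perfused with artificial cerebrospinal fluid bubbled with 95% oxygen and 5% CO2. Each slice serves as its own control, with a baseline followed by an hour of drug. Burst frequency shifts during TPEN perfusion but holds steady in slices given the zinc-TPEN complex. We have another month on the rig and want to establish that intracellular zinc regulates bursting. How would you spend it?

First and foremost, add slices perfused with PSP-2 and slices perfused with PSP-2 preloaded with equimolar Cu(I), interleaved with vehicle and TPEN slices from the same animals. PSP-2 gets into cells and selectively binds Cu(I), so this pair reveals whether losing copper is enough to change bursting.

You need that answer because your perfusate is rich in oxygen. TPEN can draw Cu(I) off even strong ligands when oxygen is there to lock it up as Cu(II), for which TPEN's log stability constant is 20.6, against 15.6 for zinc. The zinc complex releases its metal slowly and so captures little copper. Its inactivity is expected under either explanation, and comparing each slice with its own baseline does not separate them.

Begin the month with a tolerability pilot. Neurons need their own titration, so start TPEN below 1 µM, titrate PSP-2 separately, and check that the copper complex does not damage slices. Do not swap in bathocuproine disulfonate, which cannot reach the intracellular pool.

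Next, record the four groups with identical timing, using one treatment per slice, since washout may not restore lost metal. Put leftover rig time into a second dose. More zinc-TPEN recordings would only reconfirm that the chelator must be vacant.

Treat companion slices in the same way and pool them for inductively coupled plasma mass spectrometry of copper, zinc, iron and manganese. The oxygen mechanism was established in buffer, and slice interiors receive less oxygen than their surfaces, so the extent of copper loss in your tissue has to be measured.

Should PSP-2 mimic TPEN while its loaded form does nothing, report that copper is implicated and that the TPEN response cannot be attributed to zinc. Should copper fall with PSP-2 while bursting stays unchanged, pursue zinc through imaging or transporter manipulation, keeping manganese and iron in mind. Should the loaded compounds alter bursting, investigate a direct drug action before naming any metal.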